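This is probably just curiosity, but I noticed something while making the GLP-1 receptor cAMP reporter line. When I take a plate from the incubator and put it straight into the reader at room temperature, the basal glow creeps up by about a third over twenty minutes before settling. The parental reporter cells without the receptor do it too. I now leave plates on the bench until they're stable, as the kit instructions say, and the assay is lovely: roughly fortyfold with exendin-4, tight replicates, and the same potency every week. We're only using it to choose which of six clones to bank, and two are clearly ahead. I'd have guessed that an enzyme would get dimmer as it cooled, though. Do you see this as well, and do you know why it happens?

Yes, this is well-known behavior for firefly luciferase cAMP reporters, and nothing is wrong. They generally give more light at room temperature than at 37°C, and twenty minutes is about how long a plate takes to cool.

Your intuition holds for catalytic rate, but brightness depends on other things too:

- Firefly luciferase is heat sensitive, and engineered sensor versions can be more so. Cooling probably favors the folded, active form.
- Its light output becomes more efficient and shifts from red toward yellow-green as it cools, and many luminometers detect those shorter wavelengths better.
- Basal cAMP reflects a balance between synthesis and breakdown, so it can shift if phosphodiesterases slow more than the cyclase does.

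I'd guess the luciferase itself accounts for most of it, though your observation can't separate these. Since the parental cells do it too, it doesn't depend on the GLP-1 receptor.

Letting the plate settle is exactly the right remedy, and with a fortyfold window and stable potency there is nothing to chase. Keep the equilibration time consistent, since edge wells cool first, and bank both leading clones at early passage so you have a spare.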